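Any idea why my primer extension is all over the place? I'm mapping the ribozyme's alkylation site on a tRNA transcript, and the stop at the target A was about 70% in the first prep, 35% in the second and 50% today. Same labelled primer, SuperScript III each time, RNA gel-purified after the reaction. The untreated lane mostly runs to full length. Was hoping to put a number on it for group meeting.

My best bet is that the adduct is changing during workup, though the assay could also be responsible.

1. If it's an N1 adduct, heat and alkali rearrange it to N6, which reverse transcriptase reads through. Keep gels cool, elute cold at about pH 6, and anneal briefly at 65 °C.

2. SuperScript III partly bypasses such adducts, depending on conditions. Fix the dNTP concentration, temperature, time and RNA input, and use one master mix.

3. The yield may really vary, because tRNA folding competes with ribozyme binding. Anneal identically with excess ribozyme before adding magnesium, and use fresh cofactor.

To tell these apart, extend all three preps side by side in duplicate. If they converge, it was the extension. If they still differ, assay a fresh reaction before and after gel purification. A drop implicates the workup, including cutting a band that misses some product, while no change points to the reaction.

Calculate the stop as its intensity divided by itself plus all longer products, then subtract the untreated value. For group meeting, say the site reproduces, with a stop of 35 to 70% across three preps. Read-through means this probably underestimates alkylation, so use LC-MS of a digest for a proper yield.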